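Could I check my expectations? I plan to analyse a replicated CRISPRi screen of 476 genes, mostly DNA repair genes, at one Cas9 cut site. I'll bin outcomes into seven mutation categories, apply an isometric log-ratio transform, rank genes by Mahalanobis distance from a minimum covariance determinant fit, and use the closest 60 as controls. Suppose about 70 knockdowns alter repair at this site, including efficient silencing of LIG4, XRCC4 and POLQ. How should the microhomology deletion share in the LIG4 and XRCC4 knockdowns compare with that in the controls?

The expected direction follows from competition between repair pathways. LIG4 and XRCC4 form the ligation complex of classical non-homologous end joining, which produces many of the small insertions and short deletions at a Cas9 break. When either is depleted, more breaks undergo resection, exposing microhomologies that POLQ-dependent end joining can use.

The main concern is whether the 60 stand-in controls represent unperturbed repair, since a library rich in repair genes could pull the estimated centre away from normal. For that to happen substantially, active knockdowns would have to approach the fraction the fit can exclude, or most genes would have to share a shift. Here about 70 of 476, or 15%, alter repair. A minimum covariance determinant fit typically retains the tightest half to three quarters of the data, roughly 240 to 360 genes, and about 406 inactive genes are available to fill that subset. Seven categories give only six log-ratio coordinates, so the fit is also well determined. A few weak hits may enter the closest 60, but only because they resemble the inactive majority, so they will barely move the baseline.

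A second consideration is that shares are relative. Losing insertions raises the microhomology share even if the absolute number of those deletions stays constant. This limits claims about how much pathway activity increased, but it does not threaten the comparison requested, because rerouting of breaks and loss of competing products push the share the same way.

The microhomology deletion share should therefore be clearly higher in both the LIG4 and XRCC4 knockdowns than in the controls. The two should have similar profiles, with fewer small insertions and other classical end-joining products, and should lie well outside the control cluster. POLQ knockdown should lower the microhomology share. The size of each shift depends on the cut site, but the proposed controls are a sound baseline.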